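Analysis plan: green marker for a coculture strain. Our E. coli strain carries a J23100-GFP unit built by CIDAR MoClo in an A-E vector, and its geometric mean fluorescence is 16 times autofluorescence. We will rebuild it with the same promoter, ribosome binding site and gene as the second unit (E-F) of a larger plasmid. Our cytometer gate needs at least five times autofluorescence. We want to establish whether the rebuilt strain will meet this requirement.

We will not assume that brightness carries over. The four-base scar preceding J23100 changes from A to E, and RNA polymerase contacts this DNA. We expect roughly twelvefold less expression.

For brightness B and an f-fold drop, predicted brightness is 1 + (B - 1)/f times autofluorescence. Here, 1 + 15/12 is about 2.3, which fails our requirement. We will therefore keep GFP behind A if the layout permits.

Otherwise, we will screen spacers, since those designed to be neutral are unreliable. After measuring both junctions, we will insert 36 random bases between scar and promoter in the weaker construct. We will use inverse PCR with two 5'-phosphorylated primers, each carrying 18 degenerate bases, followed by DpnI digestion and blunt ligation. About two 96-well plates of clones will be measured by flow cytometry, with the original strain's geometric mean as the target.

Matching clones will be retested and sequenced. We will accept a spacer only if expression stays near target behind another junction and in the final plasmid.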